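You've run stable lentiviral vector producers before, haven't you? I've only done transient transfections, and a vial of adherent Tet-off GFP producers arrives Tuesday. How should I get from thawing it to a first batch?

I'm an AI, so I haven't run them myself, but the routine is simple: expand with doxycycline, then remove it to start production. Before Tuesday, get tetracycline-free serum and the supplier's dox and selection concentrations, and confirm your lentiviral biosafety approval covers the line.

Thaw quickly, spin out the DMSO, and seed a T25 or T75 in DMEM with 10% serum and dox. Refresh dox every two to three days, add selection once the cells recover, and split before confluence. Allow about two weeks, freezing early vials because output can fall with passage.

For production, seed about 3.5 million per T175 and grow for four days with dox. Polylysine coating is optional and may not help. To induce, drain gently, add 30 mL of warm medium without dox or selection, and change it the next day. For 293T-derived producers in about 1 ng/mL dox, those changes remove enough. Skip rinsing, which can loosen cells and make yields lower and more variable. With much more dox, or slow induction despite an intact layer, compare this with detaching the cells, washing twice in PBS, and seeding about 15 million per T175 dox-free.

Collect and refeed daily from about day 2 to day 6 after induction, expecting a later peak than with transfection. Spin, filter through 0.45 µm PES, and freeze aliquots at minus 80°C.

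Titer each day separately on 293T cells to find your best window. The producers may be green even in dox, so their fluorescence doesn't prove induction.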